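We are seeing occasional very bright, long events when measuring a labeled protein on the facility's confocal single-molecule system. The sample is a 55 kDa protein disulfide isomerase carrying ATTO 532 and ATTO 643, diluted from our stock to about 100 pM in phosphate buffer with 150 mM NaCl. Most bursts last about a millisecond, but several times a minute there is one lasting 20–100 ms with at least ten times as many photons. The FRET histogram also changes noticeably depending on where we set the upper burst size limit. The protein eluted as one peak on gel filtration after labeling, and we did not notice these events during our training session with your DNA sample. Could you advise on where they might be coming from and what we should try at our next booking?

These are most likely protein aggregates, which carry many dyes and diffuse slowly. A trace too small to see on gel filtration is enough, and they can form afterward during storage or thawing.

At your next booking, spin the stock at about 20,000 g for 15 minutes at 4 °C and dilute from the top into filtered buffer with 0.01% Tween 20, using low-binding tubes. Record ten minutes each of buffer alone, your usual sample and the treated sample, and count the long events. Events in the blank indicate contaminated buffer or glass. If they persist only with protein, try 1 mM DTT, since this enzyme can form intermolecular disulfides, although reduction may also change its conformation.

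Sticking to the coverslip is the other possibility, particularly if events become rarer as you focus deeper. Work at least 20 µm into the solution and precoat the glass with BSA. If nothing helps, repeat gel filtration just before measuring and avoid concentrating the fractions.

Your existing data are probably usable. Exclude bursts longer than about 10 ms along with the data immediately around them, since one aggregate can be split into several bursts, and apply the same rule to every sample. After cleanup, the histogram should barely depend on the upper size limit.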